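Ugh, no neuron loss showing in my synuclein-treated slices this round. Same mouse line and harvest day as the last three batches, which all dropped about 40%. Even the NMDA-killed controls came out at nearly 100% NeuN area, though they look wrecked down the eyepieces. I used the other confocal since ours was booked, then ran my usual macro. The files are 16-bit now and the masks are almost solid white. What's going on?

Your macro is almost certainly applying a threshold meant for 8-bit images to 16-bit data. A cutoff of, say, 50 out of 255 can sit below background on the new scale, so nearly every pixel counts as NeuN. That explains the white masks and the NMDA result, and means you don't yet know whether this batch lost neurons. You can probably recover it without reimaging.

1. Open a raw NMDA image, hover over the background and compare the values with the number in the macro's setThreshold line. If background is higher, you've confirmed it. Check that the macro picks the right channel too, since the order may differ between microscopes.

2. Look at the histograms of a healthy control and an NMDA slice. If nuclei are distinct and the signal isn't piled up at the detector's maximum, the images are usable. That maximum may be 4095, because 12-bit data are often saved as 16-bit.

3. Set a new threshold using this batch's untreated and NMDA controls, checking that the mask follows the nuclei, then apply it unchanged to every slice. Raise the upper limit from 255 as well, if it's there. Don't just multiply the old cutoff, since gain and offset will differ, and avoid a default 8-bit conversion, which scales each image by its own display range. Per-image automatic thresholds are also risky because they can find signal in dead slices.

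4. Check the pixel size, and adjust any size filters or background subtraction radii specified in pixels.

5. Confirm that the NMDA slices now read low before looking at the synuclein group. Express results relative to this batch's own controls, as raw values won't be comparable between confocals.

If the images are saturated, or no threshold separates nuclei from background, keep the slides cold and dark and reimage the whole batch on your usual confocal. Adding a bitDepth() check that stops the macro on unexpected files will catch this next time.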